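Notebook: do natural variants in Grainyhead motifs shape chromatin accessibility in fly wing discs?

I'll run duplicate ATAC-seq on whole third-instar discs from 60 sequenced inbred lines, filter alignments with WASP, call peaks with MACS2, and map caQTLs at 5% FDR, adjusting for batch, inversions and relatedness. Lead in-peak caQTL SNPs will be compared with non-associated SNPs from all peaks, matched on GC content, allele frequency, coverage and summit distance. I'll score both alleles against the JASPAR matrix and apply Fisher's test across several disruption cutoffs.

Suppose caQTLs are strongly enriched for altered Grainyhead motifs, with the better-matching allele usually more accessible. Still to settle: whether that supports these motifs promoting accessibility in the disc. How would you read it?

An apparent allelic effect in ATAC-seq can arise because one allele's reads align more easily, so I would consider that first. WASP removes reads whose placement depends on the allele, which largely closes that route. Tn5 sequence preference could alter cutting right beside a SNP, but is unlikely to shift whole peaks consistently toward the better Grainyhead match.

The background set deserves more thought. Non-associated SNPs come from all peaks, including stable promoters, whereas caQTLs may favor epithelial enhancers that already contain more Grainyhead motifs. Matching on GC content, frequency, coverage and summit distance does not fully equalize peak type, so the size of the enrichment could be somewhat inflated. However, the directional result compares two alleles at the same site. Merely sitting in a motif-rich enhancer gives no reason for the better-matching allele to be the more open one.

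Linkage could mean that some lead SNPs only tag the causal variant. It generally decays quickly in flies, though, and inversions and relatedness are accounted for. A linked bystander's motif score should also have no consistent relationship with the direction of effect across independent loci.

Whole discs contain myoblasts as well as epithelium, and lines may differ in cell proportions, staging or Grainyhead abundance. Those differences would move many Grainyhead peaks together within a line. They would not readily make each peak follow its own local allele, since each line carries stronger motifs at some sites and weaker ones at others. Finally, a matrix match does not identify the bound protein or establish pioneer activity, but your claim concerns the motifs and needs neither.

I would go ahead as planned and read the result as good support for Grainyhead motifs promoting accessibility in the wing disc. I am fairly confident of that across sites, chiefly because of the consistent allelic direction, though any individual SNP could still be a bystander.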